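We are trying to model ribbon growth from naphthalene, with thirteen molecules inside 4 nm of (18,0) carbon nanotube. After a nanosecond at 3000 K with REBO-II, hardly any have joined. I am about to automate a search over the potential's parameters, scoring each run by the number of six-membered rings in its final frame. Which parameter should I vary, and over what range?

Your score could reward cages, which also contain hexagons. Loosening hydrogen permits fusion, but some must stay on the edges to keep a ribbon flat.

Vary only the attractive C–H exponent, normally 1.4344 Å⁻¹, across 1.50–1.57, expecting success near 1.54. Use increments of 0.01, because the window can be that narrow, and let released hydrogen reattach. Among hexagon-rich products, favor those whose atoms average about 0.6–0.8 Å from their best-fit plane, with bound H/C near 0.3. Increase the exponent if hydrogen-rich fragments survive, and decrease it if bare edges curl.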